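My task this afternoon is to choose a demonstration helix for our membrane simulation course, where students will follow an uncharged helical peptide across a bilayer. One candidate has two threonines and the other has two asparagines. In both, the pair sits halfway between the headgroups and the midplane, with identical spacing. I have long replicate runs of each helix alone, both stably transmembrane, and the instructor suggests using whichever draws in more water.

Could water mislead me? It could if one pair were deeper, since central residues ease crossing by depleting tails without wetting the core. Then I would need to count tails in a thin central slab. These pairs share a depth, so the instructor's suggestion stands. I will compare mean water counts within 2.5 nm of each helix laterally and 2.0 nm of the midplane, taking the wetter if the gap exceeds replica error. Experience varies among labs, so I will verify the choice with a free-energy calculation before class.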